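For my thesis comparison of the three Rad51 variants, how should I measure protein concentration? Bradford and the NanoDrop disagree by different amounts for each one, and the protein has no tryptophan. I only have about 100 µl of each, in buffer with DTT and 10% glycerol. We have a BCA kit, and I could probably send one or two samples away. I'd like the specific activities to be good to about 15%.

I'd send wild type for amino acid analysis, then measure the other two against it on a Coomassie gel. The analysis is usually good to 5 to 10%, and closely related variants stain almost identically, so 15% is realistic. Any error in the reference also cancels when you compare variants.

Ask the facility first about glycerol and your buffer, since Tris and glycine can interfere. They typically want 5 to 20 µg, ideally in duplicate, with a buffer blank. The analysis counts all protein, so send a clean prep and correct for its purity on the gel. If one variant is a truncation or fusion, make that your second sample.

Spin the stocks for ten minutes at top speed in the cold before sampling. Load wild type at about 0.25, 0.5, 1, 1.5 and 2 µg, alongside two loads of each variant within that range. Use colloidal Coomassie, quantify only the full-length band, and repeat with independent dilutions on a second gel. Diluting first so that you pipette at least 5 µl helps precision, and at around 1 mg/ml the whole job should take under 30 µl of each.

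The NanoDrop is the likelier culprit. Without tryptophan, Rad51 absorbs weakly, so a little nucleotide, DNA, aggregate or oxidised DTT inflates each prep differently. Check your saved spectra: an A260/A280 above about 0.7 suggests nucleotide or DNA, while absorbance at 320 to 340 nm indicates scatter. Carried-over DNA deserves attention because it could also raise your DNA-free ATPase rates. I'd skip the BCA kit unless it's the reducing-agent-compatible version, as DTT gives a strong false signal.

If sending a sample falls through, run the same gels against BSA and state that the concentrations are BSA equivalents. The comparison will hold, although absolute values may miss your 15%. Either way, calibrate your Bradford against the reference wild type and freeze a few small aliquots as standards for future preps.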